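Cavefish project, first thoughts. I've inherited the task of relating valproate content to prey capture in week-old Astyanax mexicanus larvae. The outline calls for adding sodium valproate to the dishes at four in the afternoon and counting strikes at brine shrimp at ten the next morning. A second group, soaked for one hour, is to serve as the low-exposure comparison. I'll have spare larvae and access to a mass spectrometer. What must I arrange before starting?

The detail that matters is that "low exposure" has been assigned by the clock. In 6–7-day-old AB zebrafish in 5 mM sodium valproate, the body holds a few percent of the bath concentration at one hour and about two-thirds less at eighteen. Results vary among labs even for zebrafish, and cavefish could behave differently. If they do share the decline, my labels are reversed, so I'll measure first.

1. I'll set up 1-hour and 18-hour soaks ending at the same age, in the dark at our normal rearing temperature, with three pools of six larvae for each.
2. I'll dip extra larvae and wash them immediately to reveal drug carried on the surface.
3. Every pool will get a 15-second rinse in 1% bovine serum albumin, followed by identical, thorough washes.
4. I'll quantify valproate by liquid chromatography–tandem mass spectrometry, with standards made in cavefish larval extract.
5. I'll record final bath concentration, pH and larval health.
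6. I'll score prey capture at both times against solvent controls, and film drug-treated larvae without prey to spot general slowing.

Substantial carryover means improving the wash and repeating. If the bath drifts or the fish look ill, I'll first try buffering or renewing it, or lowering the dose, and measure again. Otherwise, steady or rising levels let me keep the overnight soak with my own figures. Falling levels make the short soak my higher exposure.

My supervisor asks, "What's behind the drop in zebrafish, and would the answer change your plan?"

Metabolism is one candidate. Reduced uptake or retention through toxicity or pH drift is another, and neither is established. The cause could affect how I adjust the bath, but I need the level at testing in any case. I'm booking the spectrometer for both soaks.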